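Seeing nitrite appear in a dilute culture fed benzene and nitrate, a hurried microbiologist would announce that benzene was being degraded. Yet it may be untouched, with the nitrite probably coming from microbes consuming vitamins in the medium. A response with several sources cannot be converted wholesale into one of them.

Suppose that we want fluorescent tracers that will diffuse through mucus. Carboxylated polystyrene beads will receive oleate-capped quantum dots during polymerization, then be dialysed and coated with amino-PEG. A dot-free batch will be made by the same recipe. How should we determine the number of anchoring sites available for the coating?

Acid titration would repeat the microbiologist's error, with oleate apparently supplying the extra response. We would overestimate the anchors and might blame the mucus when sparsely coated tracers stuck. The dot-free batch misleads too, because dots gather at the surface and probably obstruct carboxyls. Provisionally, expect two-thirds of capacity to survive this route, and one-third after loading by swelling, even though titration can rise.

Count the anchors on the loaded beads with a releasable reporter. Activate 5 mg with EDC/sulfo-NHS for an hour, couple N-APPA overnight, and wash. Cleave with 4 mM TCEP and measure the supernatant at 343 nm, free of bead scattering. Confirm saturation with a higher reporter dose, and treat the result as the most PEG that could attach.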